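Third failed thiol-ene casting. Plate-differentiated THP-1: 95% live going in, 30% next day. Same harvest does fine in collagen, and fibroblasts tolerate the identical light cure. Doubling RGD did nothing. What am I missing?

Try encapsulating undifferentiated THP-1, then giving 200 nM PMA for 72 hours in the gel, washing it out before stimulation. Plate-differentiated macrophages can die in a cure that monocytes and fibroblasts tolerate, possibly from radicals. This varies between labs, so pilot both orders. Check viability on days 1, 3 and 7, and CD11b and CD68 against plated macrophages and gels without PMA.

The collagen result largely clears the harvest, and I'd stop adjusting RGD. If you need pre-differentiated cells, these are the suspects, in order:

1. The cure is causing oxidative injury. Find the shortest exposure that reaches your target stiffness, since thiol-norbornene gels often set within seconds. Start around 0.05% LAP and 5 mW/cm² at 365 or 405 nm, testing 30, 60 and 120 seconds.

2. The precursor is toxic. Peptides often carry residual TFA, and free thiols, especially DTT, can stress cells. Check that the complete mix is isotonic and pH 7.2 to 7.4, add cells last, and cure immediately.

3. The network is too restrictive. Lower the polymer content and use an MMP-cleavable crosslinker.

To separate these, split one harvest between your usual cure, the minimum cure, uncured precursor followed by washing and replating, and seeding onto a washed, precured gel. Stain at 2 and 24 hours alongside a collagen control. Rescue by shorter curing implicates radicals, while death without light implicates the precursor. If cells survive both nonencapsulated conditions but neither cure, try a light-free PEG-vinyl sulfone gel of similar stiffness. Survival there gives you a working fallback, while death points to the matrix.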